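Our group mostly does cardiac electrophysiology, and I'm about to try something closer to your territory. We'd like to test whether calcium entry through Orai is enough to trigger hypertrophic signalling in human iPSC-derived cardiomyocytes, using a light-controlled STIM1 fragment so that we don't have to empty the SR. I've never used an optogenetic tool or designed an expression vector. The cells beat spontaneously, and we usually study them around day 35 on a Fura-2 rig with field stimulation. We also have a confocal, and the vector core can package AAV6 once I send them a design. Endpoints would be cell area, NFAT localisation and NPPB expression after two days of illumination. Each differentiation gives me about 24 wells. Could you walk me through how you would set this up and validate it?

I'd use an existing mCherry-tagged Opto-CRAC, a LOV2-caged STIM1 fragment. Ask the core for AAV6 with a cardiac troponin T promoter, the unchanged coding sequence and a polyA signal, under 4.7 kb including ITRs, plus an mCherry-only control.

Spend one differentiation on validation. Transduce around day 28 at 10,000, 30,000 and 100,000 genomes per cell, keep cultures dark, and choose the lowest effective dose, since excess leaks. Fura-2 excitation can activate LOV2, so use a far-red calcium dye on the confocal. Try 470 nm at 1 to 5 mW/cm² for a minute. The rise should persist when beating is stopped with nifedipine and disappear with 10 µM GSK-7975A. Check SR content with caffeine. If entry is weak, compare dim and bright cells before adding virus, since excess actuator can shrink the response in some cell types. Lower the dose if dim cells do better. Orai1 coexpression may also help, though you'd no longer be testing endogenous channels.

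For the experiment, start with 30 seconds on, 30 off from an incubator LED, checking temperature and changing phenol red-free medium daily. Use four wells each for actuator and control virus, lit and dark, lit actuator plus inhibitor, and 10 nM endothelin-1. Split these between imaging and RNA, and repeat across at least three differentiations.

Check NFAT at one hour during the pilot, fixing promptly because it leaves the nucleus in darkness. Record beating rate too, and pace if it changes, since rate itself affects hypertrophic signalling.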